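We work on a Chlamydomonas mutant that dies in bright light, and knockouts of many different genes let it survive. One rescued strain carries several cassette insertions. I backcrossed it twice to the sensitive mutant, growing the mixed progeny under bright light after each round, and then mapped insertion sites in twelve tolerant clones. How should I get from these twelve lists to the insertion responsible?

Start with insertions present in at least ten clones. Bright light selected for spontaneous suppressors as well as yours, so a tolerant clone may lack the causal cassette, and requiring twelve matches could discard it. Ten of twelve retains it about 97% of the time if exceptions are independent and occur at 6%. Your rate is unknown, so adjust as you genotype more clones. Check noncarriers by PCR, cross them to the original suppressor, and raise the offspring in dim light before testing. Plentiful sensitive offspring indicate a second suppressor locus, so your candidate survives.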